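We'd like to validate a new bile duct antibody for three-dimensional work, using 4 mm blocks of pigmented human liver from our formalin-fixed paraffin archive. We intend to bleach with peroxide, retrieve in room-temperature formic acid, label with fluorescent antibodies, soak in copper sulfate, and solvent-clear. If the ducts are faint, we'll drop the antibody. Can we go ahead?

People often fear that retrieval will wreck a block, but that warning concerns heated buffers, which you aren't using.

I'd look instead at the cleanup standing between your stain and your measurement. A background suppressor can take some of the signal with it, and the stain then gets the blame. Your copper soak can do that in cleared blocks, probably by affecting the fluorophores, so you could discard a perfectly good antibody.

Move the soak to just after the bleach and its washes, before any antibody. Three dark hours in 10 mM copper sulfate with 50 mM ammonium acetate, pH 5, are enough. Wash in PBS for an hour twice, then overnight, and continue with retrieval. The pigment stays dim through clearing.

Not every lab sees the same thing, so try an established antibody first on pretreated and untreated pieces, with no-primary controls and fixed imaging settings. Look for lower background with steady labeling, both at the surface and deep inside.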